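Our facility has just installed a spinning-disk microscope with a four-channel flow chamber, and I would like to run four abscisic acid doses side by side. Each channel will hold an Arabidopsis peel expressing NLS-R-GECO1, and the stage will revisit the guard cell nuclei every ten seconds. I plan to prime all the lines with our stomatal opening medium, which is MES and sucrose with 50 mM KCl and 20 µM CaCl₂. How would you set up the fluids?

Each channel's signal will reflect both the hormone and the medium flowing past. Your 20 µM CaCl₂ can drive nuclear calcium fluctuations despite the potassium, making even ineffective doses look active. Use complete medium only for opening stomata. Prime the lines, record baselines and dilute every dose in otherwise identical medium without CaCl₂, starting soon after mounting. The evidence for this is narrow, so first run both media in parallel for a whole session with vehicle-only switches. Check that omitting calcium gives flat traces, then confirm that the hormone still evokes responses.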